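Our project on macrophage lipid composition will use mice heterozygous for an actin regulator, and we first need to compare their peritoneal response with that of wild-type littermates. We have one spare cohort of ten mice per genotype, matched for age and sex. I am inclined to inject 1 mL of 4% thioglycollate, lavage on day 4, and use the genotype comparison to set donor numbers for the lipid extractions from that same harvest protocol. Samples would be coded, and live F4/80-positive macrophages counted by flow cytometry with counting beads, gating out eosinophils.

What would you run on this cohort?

Thioglycollate counts can mislead when they are taken as a pure measure of recruitment, because the number recovered also depends on survival, adhesion and departure from the cavity. An actin regulator could affect any of these. For setting donor numbers, however, recoverable cells are exactly what you need to know, and you will be collecting them with the same stimulus on the same day. If heterozygous macrophages cling more tightly to the peritoneum, that loss will also apply to the real harvests and belongs in your estimate.

Eosinophils are the obvious counting hazard, since they are common in these exudates and express F4/80, but you already exclude them. Beads give absolute numbers, coding limits gating bias, and matched littermates control the background. Day 4 could miss a difference in timing, yet dividing your only cohort among time points would weaken the one estimate you will use. Ten per genotype should give a workable mean and spread, although a modest genotype difference may remain unresolved.

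The elicited cells will have ingested broth components, so there is a risk that a later lipid difference partly reflects altered uptake. That limits how you describe the lipid results, which will apply to thioglycollate-elicited macrophages, but it does not undermine this comparison. Switching to resident cells would give you yields for a different population from the one you intend to extract.

I would run your plan unchanged on all twenty mice, with 1 mL of 4% thioglycollate, lavage on day 4 and coded bead counts of live macrophages. Report cells recovered per mouse and the genotype ratio with its confidence interval, then set donor numbers for each genotype by dividing the cells needed per extraction by a yield from the lower end of its observed range.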